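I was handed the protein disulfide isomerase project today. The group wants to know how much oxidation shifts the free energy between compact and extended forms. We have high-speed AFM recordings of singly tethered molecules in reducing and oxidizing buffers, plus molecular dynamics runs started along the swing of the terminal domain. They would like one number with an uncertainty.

Since ΔG = −RT ln(extended count/compact count), everything rests on my frame labels. These molecules can move between scan lines. Static templates would reward fitting the torn-looking perimeter over the terminal domain, even with the right tip and bounded tilt. More frames wouldn't remove that bias.

So I need motion in the training data. I'll cluster thousands of snapshots into states and render clean and line-by-line versions. Each line gets a new Gaussian offset from the initial pose, with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. I'll widen these until they cover the raggedness in both buffers.

A vision transformer will learn from at least a million min–max-scaled images, minimizing classification cross-entropy plus 100 times the mean squared denoising error. Then I'll classify background-zeroed, centered crops, leaving orientation until the state is fixed.

This has little experimental validation. Before counting, I'll test distorted images from unused trajectories and merge confused states. I also want an independent population estimate before quoting energies.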